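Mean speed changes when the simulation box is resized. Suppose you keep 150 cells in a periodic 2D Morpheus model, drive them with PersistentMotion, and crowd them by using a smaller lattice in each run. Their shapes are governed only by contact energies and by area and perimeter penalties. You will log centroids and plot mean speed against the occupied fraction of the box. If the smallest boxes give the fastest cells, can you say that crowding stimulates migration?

Shrinking the box makes this a density series. In 2D, PersistentMotion cells get faster with density when nothing requires them to stay connected, and slower when connectivity is enforced. Area and perimeter penalties do not guarantee that a cell remains in one piece, so your model is in the first group. More replicates, or a close match to an experimental speed curve, would leave that dependence hidden.

1. Copy the model and add ConnectivityConstraint to the migrating cell type. Leave the temperature, contact energies, shape penalties and motility parameters alone, so that any difference belongs to this one setting.

2. Run a single cell with the constraint and confirm that it still migrates. A model whose cells cannot move even when alone tells you nothing about crowding.

3. Repeat every box size with the constraint. This is the essential step, and interpretation should wait for it.

4. Analyse both series identically. Discard equilibration, unwrap tracks across the periodic edges, and calculate speed as the centroid displacement over 50 Monte Carlo steps divided by 50. Plot the two curves together.

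5. View closely spaced frames with a separate colour for each cell, and count the pieces per cell, joining those that meet across a periodic edge. Cells breaking up and slipping through one another is the likely source of the rise, although a reversal alone cannot prove it, because the constraint might also jam crowded cells by rejecting moves.

6. If you have experimental tracks, compare persistence too. Fit φ·exp(−τ/τp) to the directional autocorrelation, where τ is the lag and φ is the amplitude. Omit lag zero, and inspect the fit before using the persistence time τp.

7. If the small boxes still give faster cells under the constraint, keep the result. If the rise disappears, show both curves and report that the speed-up depends on the connectivity setting.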